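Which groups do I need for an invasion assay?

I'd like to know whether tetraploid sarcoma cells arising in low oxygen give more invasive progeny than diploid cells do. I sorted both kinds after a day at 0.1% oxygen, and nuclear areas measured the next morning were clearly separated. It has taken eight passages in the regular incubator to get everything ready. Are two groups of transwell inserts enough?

The standard two-group design relies on your morning-after measurements still holding, and they may not. Diploids that survive severe hypoxia can start with normal nuclei and acquire tetraploid-sized ones during expansion, whereas never-hypoxic diploids keep their size. You could be comparing two altered populations and conclude that ploidy makes no difference.

Above all, add never-exposed controls of equal passage and remeasure everything when you seed the inserts.

1. Set up four groups: exposed diploid, exposed tetraploid, unexposed diploid, and unexposed tetraploid. Gate with a cell cycle reporter so that diploids in G2/M aren't collected as G1 tetraploids.
2. Follow their nuclear areas, and the parental line's, from the sort through every second or third passage to assay day.
3. Use the unexposed diploids from each time point as the reference, with untreated parental cells as second choice. Transform the areas to log2(area / reference median).
4. Bin all groups identically, using the pooled range so that big nuclei aren't cut off. Note each median ratio and the fraction over the reference's 95th percentile. If both exposed groups sit around 1.6 times the reference, both are about the size expected from doubled volume.
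5. See whether the reference stayed put. If the exposed groups now overlap, your early images will tell you which changed.
6. Get DNA profiles, look at post-sort purity, and replicate with fresh sorts. Overgrowth by a few tetraploids can look like diploids converting.

Now run invasion on all four, expressing results relative to unexposed diploids. Comparing the two tetraploid groups tests whether hypoxic origin matters. To test exposed cells while they are still diploid, add an early run with verified ploidy. Record passage throughout, because behavior can change with prolonged culture too.

The drift is documented only by nuclear size in one line. Yours may differ, and equally large nuclei do not imply equal invasiveness.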